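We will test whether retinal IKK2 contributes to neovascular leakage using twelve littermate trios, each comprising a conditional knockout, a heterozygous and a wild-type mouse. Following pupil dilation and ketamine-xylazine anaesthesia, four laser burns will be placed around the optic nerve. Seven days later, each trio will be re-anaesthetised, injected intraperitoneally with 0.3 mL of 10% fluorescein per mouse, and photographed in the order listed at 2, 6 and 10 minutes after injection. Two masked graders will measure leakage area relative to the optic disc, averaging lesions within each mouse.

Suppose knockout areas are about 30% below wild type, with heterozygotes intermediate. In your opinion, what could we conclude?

The step I would look at hardest is the photography, because a leaking lesion has no fixed size on an angiogram. After intraperitoneal injection, fluorescein is still entering the circulation during the first few minutes, and dye that escapes the new vessels then accumulates and spreads. The same lesion normally looks small at 2 minutes and larger and brighter at 6 and 10.

As I read your schedule, the knockout is always photographed at 2 minutes, the heterozygote at 6 and the wild type at 10. Identical lesions would then rank in exactly the order you describe. To produce a 30% deficit, the spot need only grow about 1.4-fold in area, or 20% in diameter, over those eight minutes, which is entirely plausible. The intermediate heterozygotes would look like a gene-dose effect simply because they had the intermediate wait.

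Your safeguards would not remove this. The optic disc corrects for magnification but does not expand along with the leak, masked graders would faithfully measure the biased images, and twelve trios would repeat the bias twelve times. If you instead mean that every mouse is photographed at all three times, counted from its own injection, then comparisons at matched times would largely escape the problem and support a contribution of IKK2.

With one time per genotype, though, you could not conclude that IKK2 contributes to leakage, since timing alone could give the whole result. Stagger the injections so that every mouse is photographed at the same early and late intervals, randomise genotype order within trios, and compare at matched times. Following the same wild-type lesions from 2 to 10 minutes would show how much of the gradient is due to dye spread. If a deficit persists, flat-mount lesion sizes would help distinguish less vessel growth from less permeable vessels.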